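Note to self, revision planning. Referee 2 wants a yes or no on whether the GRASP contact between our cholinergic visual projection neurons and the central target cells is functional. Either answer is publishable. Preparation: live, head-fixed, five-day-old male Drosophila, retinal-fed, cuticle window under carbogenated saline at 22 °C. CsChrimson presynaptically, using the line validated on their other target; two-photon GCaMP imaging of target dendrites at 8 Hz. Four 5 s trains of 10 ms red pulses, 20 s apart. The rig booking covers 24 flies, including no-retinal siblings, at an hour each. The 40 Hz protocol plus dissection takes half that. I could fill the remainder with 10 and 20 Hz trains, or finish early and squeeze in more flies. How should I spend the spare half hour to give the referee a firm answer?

The red light reaches the eyes as well as CsChrimson, so a visual response could masquerade as transmission. Your no-retinal siblings cover that. Failure to drive the presynaptic cells is also unlikely, since the line works on their other target.

Once those cells fire, though, acetylcholine goes to all their partners. Some may excite your target, so a calcium rise could appear even if the GRASP contact were silent. Others may inhibit it through GABA or glutamate, so a working contact could give a flat trace. Neither route is established here, but in an intact brain each could undermine one of your two possible answers.

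Would 10 and 20 Hz separate them? They drive the same network more weakly, and imaging at 8 Hz cannot resolve the few milliseconds an extra synapse adds. Depression at 40 Hz is possible, but you would still expect a response at train onset. More flies would sharpen the average while leaving its meaning unchanged. A nicotinic blocker would not settle it either, because direct and indirect routes both begin with a cholinergic synapse.

The open window does let you change the circuit while holding the same dendrites in view. Tetrodotoxin removes spiking relays, while CsChrimson can often still release transmitter by depolarizing terminals directly. A surviving response would strongly support the contact, although a lost one could just mean inadequate release. For a flat trace, picrotoxin reduces chloride-mediated inhibition and can uncover hidden excitation.

Spend the half hour on a drug wash-in and a repeat at 40 Hz. Use tetrodotoxin, typically 1 µM, if the target responds. If it does not, use picrotoxin, typically 100 µM, followed by tetrodotoxin if a response emerges. Reserve a few flies to confirm that the known target still responds under tetrodotoxin. I am fairly confident this gives the firmest answer available, with a no worded as no detectable excitatory transmission.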